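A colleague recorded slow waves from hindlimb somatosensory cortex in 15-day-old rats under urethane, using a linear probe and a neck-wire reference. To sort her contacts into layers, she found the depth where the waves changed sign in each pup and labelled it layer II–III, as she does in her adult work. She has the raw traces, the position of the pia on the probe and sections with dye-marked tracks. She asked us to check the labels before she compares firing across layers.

Slow waves change sign at a depth set by the dominant synaptic currents, and those currents shift with age. At days 14–16, layer thickness is nearly adult, but middle-layer sinks are immature and a layer VI generator dominates. Delta waves therefore reverse gradually at about 750–900 µm, in layers IV–V, and are most negative in VI. Adults reverse near 400 µm and are most negative in V. Her "layer II–III" contacts probably lie around the IV–V border, and scaling the adult depth down would make matters worse.

She should relabel from the dye tracks, dividing histological depths by the shrinkage factor, √(section area after processing/area before). Next she should align each recording to the pia, compute mean squared voltage at 0.5–3 Hz for every contact, and find the trough, confirming opposite signs above and below it. The median trough depth and its spread, matched to histology, give her a marker for this age. The expected depths rest on few animals, and some pups barely reverse, so the tracks should settle doubtful cases.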